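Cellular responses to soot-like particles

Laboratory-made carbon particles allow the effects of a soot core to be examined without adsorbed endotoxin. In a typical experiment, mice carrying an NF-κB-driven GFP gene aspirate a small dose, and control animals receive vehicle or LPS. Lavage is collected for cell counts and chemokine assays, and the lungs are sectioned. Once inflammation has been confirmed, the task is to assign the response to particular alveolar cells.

Make this assignment by qPCR of purified populations. Although anti-GFP staining seems the direct route, sections from inflamed, particle-treated lungs may be indistinguishable from vehicle sections while LPS tissue stains intensely. Limited sensitivity is the probable cause. An unstained cell type therefore remains a candidate.

Harvest near the whole-lung transcriptional peak, initially 12 hours, and include earlier macrophage samples. Prepare at least four independent isolates per treatment. Obtain type II cells by dispase digestion and removal of leukocytes and fibroblasts, confirming their identity with pro-surfactant protein C. Free lavage macrophages of neutrophils by sorting or two hours of adherence.

Assay Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz. Subtracting the mean Ct of Actb and Hprt gives ΔCt, and subtracting the corresponding vehicle ΔCt gives ΔΔCt. Fold induction is 2^(−ΔΔCt). A consistent increase in several genes defines a responding population, and reporter signal is not required.

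Such increases suggest NF-κB activity without proving it. The procedure also leaves type I cells unexamined, since few survive isolation.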